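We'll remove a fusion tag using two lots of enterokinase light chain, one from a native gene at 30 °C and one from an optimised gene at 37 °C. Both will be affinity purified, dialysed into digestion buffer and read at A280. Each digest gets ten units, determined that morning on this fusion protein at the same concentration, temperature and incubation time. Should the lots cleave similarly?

Leftover elution buffer is the obvious worry, but dialysis removes it. Your lots also have different production histories, which matters whenever total material is taken for functional material, since damaged molecules pad the count. Codon usage and expression temperature can change enterokinase's apparent kcat severalfold even after affinity purification, probably for that reason. This is why mutant comparisons need one gene background and one temperature.

For that error to reach your digests, however, the dose would have to be calculated from protein concentration. Yours comes from measured cleavage of the actual substrate, and A280 never enters it. A weaker lot simply supplies more protein per unit.

Expect similar cleavage, within the precision of your unit assay. Add ten units of either lot and run the digests as planned.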